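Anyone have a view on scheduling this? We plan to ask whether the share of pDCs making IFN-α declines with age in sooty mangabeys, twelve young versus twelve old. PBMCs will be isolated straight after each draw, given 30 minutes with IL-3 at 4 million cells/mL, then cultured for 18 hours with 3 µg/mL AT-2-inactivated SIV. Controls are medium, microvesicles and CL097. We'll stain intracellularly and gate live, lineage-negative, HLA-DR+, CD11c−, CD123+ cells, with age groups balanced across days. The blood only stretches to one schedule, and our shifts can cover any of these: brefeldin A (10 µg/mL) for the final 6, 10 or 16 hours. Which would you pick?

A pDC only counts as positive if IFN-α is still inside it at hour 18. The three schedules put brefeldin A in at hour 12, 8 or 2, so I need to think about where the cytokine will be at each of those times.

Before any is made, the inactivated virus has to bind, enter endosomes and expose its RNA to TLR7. Once made, the cytokine leaves promptly unless brefeldin is already present. An early block therefore keeps a record of both brief and prolonged producers, provided they can still respond and survive. A late block records only those still active. The doubtful point is whether mangabey pDCs keep going for eight hours or more, and no amount of thinking about the pathway will decide that.

Experimental evidence from these cells suggests that they may not. Their IFN-α message can rise steeply within two hours of meeting inactivated SIV and then fall away, and adding brefeldin at two hours is compatible with good staining after overnight culture. That knowledge rests on a small number of animals, and I would not put a figure on how many responders a later block loses. A small RNA time course on leftover cells, sampled at 2, 4 and 8 hours without the drug, would show whether the early decline occurs here.

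I would use the final 16 hours, with 10 µg/mL brefeldin A going in at hour 2 for every animal. I would also compare live pDC counts between ages, in case tolerance of the drug differs.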